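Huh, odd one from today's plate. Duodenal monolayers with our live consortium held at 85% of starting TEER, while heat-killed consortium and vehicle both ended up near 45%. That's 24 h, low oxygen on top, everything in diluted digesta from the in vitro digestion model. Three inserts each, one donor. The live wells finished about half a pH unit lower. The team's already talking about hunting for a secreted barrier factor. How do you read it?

I read it as live bacteria reducing damage from your conditions, since the vehicle wells lost over half their TEER. Bile in the digesta is my first suspect: under low oxygen, even fasted-state levels can injure duodenal cells, and live commensals can offset that. The mechanism is unsettled. Yours might alter bile acids or lower protease activity, possibly just through pH. A secreted barrier factor remains possible, but comes further down my list.

Next, run vehicle in low oxygen and in air, vehicle acidified to match the live wells, and plain medium with and without consortium. If sterile plain medium also falls, check basal oxygenation. The consortium may itself damage the barrier without bile to restrain it, which wouldn't invalidate today's result. If acidification rescues TEER, pH may explain everything. Include digesta treated with a protease inhibitor or cholestyramine to separate enzyme damage from bile damage.

I'd start the factor hunt only if pH-matched, cell-free supernatant improves TEER and dextran leakage against fresh digesta or in plain medium, in two or three donors.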